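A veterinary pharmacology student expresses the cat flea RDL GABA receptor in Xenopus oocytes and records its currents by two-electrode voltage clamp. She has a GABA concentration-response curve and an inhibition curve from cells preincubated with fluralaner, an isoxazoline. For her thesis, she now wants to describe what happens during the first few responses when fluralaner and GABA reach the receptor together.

**1. The usual approach draws a steady decline from 100% to the level on the inhibition curve. What is its flaw?**

It assumes that an antagonist can only reduce current, but an allosteric one can initially increase it. On unexposed Drosophila RDL, 100 nM lotilaner arriving with 1 μM GABA lifts the first peak to roughly 130% of control. Only later peaks are inhibited, to roughly 70%.

**2. What should she record?**

She should give a drug-naive oocyte five 30-second GABA pulses, at EC10 or below, at one-minute intervals. Two to five pulses of GABA plus fluralaner follow on that schedule. For each pulse separately, she calculates peak and end current as 100 × test / corresponding last control value. In other cells, fipronil should inhibit from the first pulse, and a chirally pure inactive enantiomer should stay within about 10% of control.

**3. Can she assume that fluralaner will overshoot too?**

No. The evidence covers only lotilaner on the fly receptor at those concentrations. Her own first pulses must settle the direction.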